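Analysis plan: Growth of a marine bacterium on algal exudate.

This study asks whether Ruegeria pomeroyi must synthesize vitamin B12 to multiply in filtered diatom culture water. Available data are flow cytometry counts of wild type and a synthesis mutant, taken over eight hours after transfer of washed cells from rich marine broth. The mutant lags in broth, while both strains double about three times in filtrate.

Three doublings from a broth-grown inoculum are few enough to run on inherited B12. Reserves support roughly log2(starting content/minimum required content) doublings, so an eightfold excess would suffice. Washing does not remove that reserve, and lagging in broth says little about the minimum in filtrate. Existing counts will therefore be reported only for their preculture and duration.

The primary comparison will use new inocula from defined medium, with B12 titrated to restrict mutant yield while maintaining viability. Both strains will also be prepared with excess B12 to control for the medium. Every inoculum will enter filtrate with and without an independently calibrated B12 addition. The outcome will be log2(final count/initial count), followed through serial transfers to reveal any delayed plateau.

We will infer a masked requirement if the limited mutant alone falls behind and supplementation corrects it. We will infer dispensability if it matches wild type over many generations. An unrescued defect will remain unresolved. Because these counts do not measure B12 itself, any carryover will be described as inferred.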